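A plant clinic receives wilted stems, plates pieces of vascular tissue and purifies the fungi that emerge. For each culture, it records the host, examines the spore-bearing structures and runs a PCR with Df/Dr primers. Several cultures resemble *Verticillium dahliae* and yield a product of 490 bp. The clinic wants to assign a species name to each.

Consider what produces each observation. The host reflects where a fungus can live, morphology reflects how it grows, and a band reflects two usable primer sites a certain distance apart. *Gibellulopsis nigrescens* can match *V. dahliae* on all three, so their agreement leaves the name presumptive. Even within *Verticillium*, the primers can amplify other species.

The distinguishing information lies in the order of bases, which a gel cannot show. It follows that every culture needs its ITS sequenced, using the universal primers ITS1/ITS4.

A sequence gains its name by comparison, so the references must be authenticated. Align clean reads with all ten *Verticillium* species and *G. nigrescens*, equalise their lengths, and calculate a bootstrapped tree using *Gibellulopsis* as the outgroup.

Hybrid ancestry leaves one gap: *V. longisporum* A1/D3 carries ITS of the *V. dahliae* type. Its A1 ancestry is revealed by a 310 bp product with A1f/A1r. The name *V. dahliae* thus requires both placement with that species and a negative A1 reaction beside a working positive control.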